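Screens that demand a strong showing return an overly tidy picture, because real but weaker examples never reach inspection.

Take software that picks peaks from metabolite mass spectra. On some instruments its default intensity floor passes most principal ions while deleting their faint adducts and fragments, leaving many compounds without an assignable mass.

Or take FTMap, which scores protein pockets with simulated probes. Its customary cutoff turns away genuine regulatory sites in membrane receptors, probably because rival sites absorb probes and neighbouring spots split the remainder.

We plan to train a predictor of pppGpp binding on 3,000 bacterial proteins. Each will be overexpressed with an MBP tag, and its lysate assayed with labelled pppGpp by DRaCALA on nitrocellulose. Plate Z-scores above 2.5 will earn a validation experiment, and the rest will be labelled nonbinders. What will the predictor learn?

One threshold is writing our negative labels, and its errors won't be random. Like faint adducts and low-scoring pockets, selective binders can fall short, here probably because GTP-binding proteins make lysates noisy. The predictor may learn that binding pppGpp means resembling a GTPase.

Before assigning labels, assay all 3,000 lysates both with and without 100 µM unlabelled GTP. The competitor should quieten the background and can bring selective binders over the line, which it cannot do if reserved for validation. Normalise every plate separately in each condition, and send wells above 2.5 in either for purified-protein testing. Even double negatives should be labelled only as undetected.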